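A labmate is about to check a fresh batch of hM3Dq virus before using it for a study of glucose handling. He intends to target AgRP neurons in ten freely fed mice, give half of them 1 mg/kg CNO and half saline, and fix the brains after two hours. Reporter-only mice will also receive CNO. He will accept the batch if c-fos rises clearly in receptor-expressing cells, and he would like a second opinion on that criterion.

The marker that rises in AgRP neurons depends on which G protein the designer receptor engages. At two hours, Gs activation increases phosphorylated CREB without a detectable change in c-fos, so this criterion could condemn a good Gs virus. His receptor, hM3Dq, engages Gq, which induces strong c-fos under these conditions and no detectable increase in phosphorylated CREB.

He has therefore picked the right stain. He should calculate the percentage of labelled neurons with c-fos in each mouse, and accept the batch if the treated group clearly exceeds both controls.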